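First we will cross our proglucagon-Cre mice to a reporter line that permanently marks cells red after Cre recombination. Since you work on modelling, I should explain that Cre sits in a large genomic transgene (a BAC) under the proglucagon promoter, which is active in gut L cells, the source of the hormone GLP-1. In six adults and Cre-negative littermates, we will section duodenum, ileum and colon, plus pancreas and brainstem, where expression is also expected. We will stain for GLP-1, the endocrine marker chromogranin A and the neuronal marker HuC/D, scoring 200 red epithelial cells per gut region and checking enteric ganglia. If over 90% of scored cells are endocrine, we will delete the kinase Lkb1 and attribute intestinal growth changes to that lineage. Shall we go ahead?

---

A permanent reporter records every cell that has ever expressed Cre, together with all its descendants. Lkb1 deletion will follow much the same history, so the relevant population includes anything that briefly activated the transgene in the embryo, whatever it expresses in the adult.

Recombination in epithelial stem cells would spread the deletion through whole crypts. This would produce red ribbons of mostly nonendocrine cells and fail the 90% threshold, so the plan already catches it. Recombination in neurons or pancreatic cells could affect growth through nerves or hormones, but the ganglia, brainstem and pancreas are being examined, and their involvement would be known beforehand.

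Brief expression in a mesenchymal precursor is different. Its descendants would persist beneath the epithelium as fibroblasts or smooth muscle, negative for all three markers. Because only red epithelial cells are scored, they would never enter the denominator. The result could be 100% endocrine while a recombined stromal population went uncounted.

Whether a few such cells matter depends on the gene. Lkb1 loss in gut mesenchyme is sufficient to cause hamartomatous polyps, with mutant stroma expanding and signalling the overlying normal epithelium to grow. L cells mostly do not divide and are replaced within weeks, whereas stromal cells persist and can multiply. A population that looks trivial in healthy reporter mice could therefore drive the growth phenotype after deletion. It is uncertain whether this transgene marks such cells, but the proposed count clearly cannot exclude them.

Go ahead with the cross, but do not accept the 90% threshold as grounds for attributing growth to endocrine cells. First, survey red cells through the full gut wall, including the polyp-prone pyloric junction, with PDGFRα and smooth muscle actin staining. Second, keep the reporter in the Lkb1 deletion animals to see which compartment is red within any overgrowth. Red stroma beneath largely unlabelled epithelium would point to a mesenchymal cause.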